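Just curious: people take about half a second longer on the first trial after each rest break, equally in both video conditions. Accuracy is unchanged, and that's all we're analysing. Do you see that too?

Slowing on the first trial after a break is very common, and it's often called a restart cost. People need a moment to get their hands and eyes back in position and bring the task back to mind, and half a second is unremarkable for that. Since it's the same in both video conditions and accuracy is unchanged, it doesn't affect your analysis, so I'd keep those trials in. If you ever analyse response times, decide beforehand to drop the first trial of each block, or start each block with an unscored warm-up trial.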